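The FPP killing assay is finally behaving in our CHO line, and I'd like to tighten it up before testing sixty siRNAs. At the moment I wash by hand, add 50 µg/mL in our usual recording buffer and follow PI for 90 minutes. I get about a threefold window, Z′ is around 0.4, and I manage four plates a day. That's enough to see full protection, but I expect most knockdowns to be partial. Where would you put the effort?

I'd put it into the FPP dose, since a near-maximal challenge hides partial protection. Titrate from 5 to 60 µg/mL on control-siRNA cells and choose about 70% killing. Killing needs calcium, but calcium can precipitate FPP, so also titrate in calcium-free saline, adding CaCl₂ to 2 mM after 10 minutes. This may need severalfold less FPP, though that's uncertain in CHO. Use the more reproducible format, keeping calcium and all timings fixed.

- Finish with Triton and normalise each well between its baseline and maximum PI, correcting for knockdown effects on cell number.
- Score area under the curve, which catches delayed death. Try this on your existing traces first.
- Wash gently to a consistent residual volume, because leftover serum binds FPP.

Four plates a day is plenty for triplicates, repeated over three independent transfections with scattered controls. First check that you can distinguish your chosen dose from 25% less FPP. If so, start screening, even at Z′ 0.4.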